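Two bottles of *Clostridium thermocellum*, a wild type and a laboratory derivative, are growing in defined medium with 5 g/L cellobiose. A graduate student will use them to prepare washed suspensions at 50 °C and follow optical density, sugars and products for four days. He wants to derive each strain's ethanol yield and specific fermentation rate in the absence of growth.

Most people would remove urea, but fermentation then stalls around 24 hours, about half finished. Catabolism apparently needs nitrogen, so restrict sulfur instead: keep urea, exclude sodium sulfate and cut cysteine tenfold to 0.01 g/L. Count from the plateau, after roughly one doubling.

If C mol/L of cellobiose disappears and G mol/L of glucose appears, G/2 escaped fermentation, leaving F = C − G/2. Thus yield is ethanol formed/F, and specific rate is F/(biomass concentration × time), calculated per interval because it decays. This recipe is little tested, so confirm that products keep increasing.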